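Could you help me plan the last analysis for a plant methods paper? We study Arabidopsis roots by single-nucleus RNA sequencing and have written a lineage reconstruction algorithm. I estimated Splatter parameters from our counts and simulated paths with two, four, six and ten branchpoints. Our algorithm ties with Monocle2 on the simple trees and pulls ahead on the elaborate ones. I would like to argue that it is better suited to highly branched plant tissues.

Make that claim only if your lead holds on well-separated trees from two different simulators. Splatter allows paths to double back near non-adjacent segments, especially in elaborate trees. Monocle2 can be sensitive to the resulting false connections, so your advantage may reflect tolerance of overlap. Evidence for this is limited and comes from a rival simulator's developers, so test it directly.

1. View each dataset coloured by true branch. As a rough index, calculate the proportion of nearest-neighbour edges connecting branches without a shared branchpoint.

2. Do this before and after dimensionality reduction. Contacts present throughout implicate the simulation. For contacts peculiar to one embedding, try more dimensions.

3. Chart the index against branchpoint count, and both algorithms' accuracy against the index within each count. Reserve your headline comparison for levels where contacts are rare, and present the remainder separately.

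4. Repeat everything in PROSSTT, with a fixed number of nuclei per branch.

If the lead disappears on clean trees, claim robustness to overlap, and explain whether root lineages actually have that geometry.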